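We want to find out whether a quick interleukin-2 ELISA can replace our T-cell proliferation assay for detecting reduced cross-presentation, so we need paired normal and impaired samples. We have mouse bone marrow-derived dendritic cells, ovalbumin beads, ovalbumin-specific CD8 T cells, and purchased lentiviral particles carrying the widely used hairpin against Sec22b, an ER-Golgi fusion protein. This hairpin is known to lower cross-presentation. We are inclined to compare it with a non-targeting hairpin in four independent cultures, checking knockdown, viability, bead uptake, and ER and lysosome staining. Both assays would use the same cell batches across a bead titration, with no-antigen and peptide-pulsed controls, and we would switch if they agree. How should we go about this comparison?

A hairpin can silence transcripts other than its intended target, and this one may owe some of its effect on cross-presentation to that. Does it matter here? It would if the conclusion were that Sec22b controls cross-presentation. But the hairpin only has to supply impaired cells, and both assays will examine the same batches. Whichever transcript is responsible, less ovalbumin peptide on MHC class I is the reduction that both should detect. A rescue construct or second hairpin would not change the decision.

Could the knockdown impair the cells more broadly? Sec22b participates in secretory traffic, so losing it might affect surface MHC, costimulation or general health. That could lower T-cell responses without a specific processing defect. Peptide-pulsed cells bypass processing and would reveal a substantial loss of stimulatory capacity, while viability, uptake and organelle staining cover the other obvious explanations. Might reduced secretion distort the ELISA directly? The interleukin-2 comes overwhelmingly from the T cells, which are not the transduced population, so I do not expect that.

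What about the virus and beads stimulating the dendritic cells? Lentiviral particles can trigger innate sensing, and ovalbumin preparations can carry endotoxin, either of which could shift cytokine output. However, the non-targeting cells also receive virus, both groups get the same beads, and the no-antigen wells show background activation. Those effects should not manufacture agreement between the assays.

Is interleukin-2 itself a misleading readout? T cells consume it as they divide, and proliferation can plateau while secretion is still rising. At a single antigen dose, the assays could therefore disagree simply because one was saturated. The bead titration shows where each responds, and four independent cultures show whether the pattern repeats. Any remaining disagreement is exactly what this comparison is meant to discover.

I see no reason to alter the design, and I am fairly confident it will answer the practical question. Run the paired comparison as proposed, and switch to the ELISA if the two assays agree.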